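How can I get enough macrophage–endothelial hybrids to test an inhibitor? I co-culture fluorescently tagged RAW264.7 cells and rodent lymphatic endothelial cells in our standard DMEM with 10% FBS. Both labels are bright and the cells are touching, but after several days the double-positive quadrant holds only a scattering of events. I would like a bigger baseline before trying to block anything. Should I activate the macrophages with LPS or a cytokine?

Take out the FBS once the cells have stuck down. Continuous serum holds fusion near background, whereas withdrawing it can raise your signal more than tenfold. RAW264.7 cells need no activation, and extra LPS, IL-4 or IL-10 is unlikely to help.

Seed one macrophage per 2.5 endothelial cells in DMEM with 5% FBS. The following day, do three washes with Ca/Mg-free DPBS and add low-glucose DMEM plus 1% BSA (low-endotoxin and fatty-acid-free). That is day zero. Stay off serum and growth supplements through day five, collecting a parallel well each day. Your readout is the percentage of live, single, endothelial-labeled cells that also have the macrophage tag.

Your current medium makes a good negative control. For a reference inhibitor, 10 µM TAK-242 should remove about three quarters of the serum-free signal.

Some events may be macrophages that swallowed starved cells, so monitor survival in monocultures and verify that hybrids have evenly mixed labels and more than one intact nucleus. Support for this recipe is limited to mouse myeloid cells with one rat endothelial line, so try yours with and without serum first.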